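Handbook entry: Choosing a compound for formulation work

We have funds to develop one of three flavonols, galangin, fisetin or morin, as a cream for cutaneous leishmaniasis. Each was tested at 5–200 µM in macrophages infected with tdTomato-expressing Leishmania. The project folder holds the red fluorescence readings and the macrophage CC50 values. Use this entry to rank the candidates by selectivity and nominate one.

1. Set aside the fluorescence IC50s. At tens of micromolar, these aglycones can add light that mimics surviving parasites despite washing and blank subtraction, distorting the ranking.
2. Repeat the treatments on chamber slides, stain with Giemsa, and count amastigotes in 200–500 macrophages per culture, because counts ignore compound fluorescence.
3. Multiply percentage infected by mean amastigotes per infected macrophage to index parasite burden. Fit IC50s to inhibition, calculated as 100 × (1 − treated index/vehicle index).
4. Rank by CC50/IC50, using matching exposures. Ratios near or below 1 may reflect host damage.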